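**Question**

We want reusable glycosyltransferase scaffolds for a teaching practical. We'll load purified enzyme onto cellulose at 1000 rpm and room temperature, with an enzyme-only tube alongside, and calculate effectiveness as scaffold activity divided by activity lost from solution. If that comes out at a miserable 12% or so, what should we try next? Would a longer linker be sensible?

**Best answer**

Your denominator lumps together everything that removes activity and calls it binding. A catch-all figure like that exaggerates whichever component it's named for. In brain recordings, for instance, summed signal peaks can overstate the response to a slowly changing sound, because the listener's task of rating it adds peaks of its own.

Your unwanted addition is enzyme inactivated while still dissolved. Shaking with cellulose can cause that however stable the enzyme-only tube is. Apparent yield can double and effectiveness halve, so your 12% might be nearer 25%, and a new linker might leave a shortage of bound enzyme untouched.

Before redesigning anything, repeat the loading and measure protein as well as activity, both at the start and in the supernatant plus rinses. Fewer units per milligram afterward signals inactivation. Once you've excluded precipitate, take yield as the fraction of protein removed. Take effectiveness as scaffold activity divided by the product of milligrams bound and starting units per milligram. If inactivation shows up, try 500 rpm, but compare activity per gram of scaffold before switching, because faster shaking may still give the more active catalyst.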